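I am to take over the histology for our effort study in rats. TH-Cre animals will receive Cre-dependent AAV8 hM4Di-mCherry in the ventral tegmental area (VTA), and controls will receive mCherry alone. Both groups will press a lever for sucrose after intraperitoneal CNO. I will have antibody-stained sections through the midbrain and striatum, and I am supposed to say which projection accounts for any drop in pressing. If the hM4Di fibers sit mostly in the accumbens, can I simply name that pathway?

The mCherry in the experimental rats is attached to the receptor, so my stain will show where receptor is detectable, which need not be everywhere the axons go. In TH-Cre mice, this fusion can mark mainly ventral striatum while unfused mCherry spreads more widely, even with similar midbrain staining. That hasn't been established in rats, so I need the comparison before I name a pathway.

It matters because intraperitoneal CNO reaches the cell bodies. If a neuron fires less, its output could fall in branches I can't see.

Our controls can supply the projection map, provided I plan for it now.

1. I'll confirm that both groups have comparable serotype, promoter, titer, injection and expression time, and reserve several rats per construct. This deserves the most care, since a stronger or wider control injection could label more striatum by itself.
2. I'll choose matching midbrain and striatal levels, stain them together, and keep the microscope settings fixed.
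3. I'll count labeled cells in the VTA and substantia nigra, noting how far laterally they extend.
4. I'll plot each rat's dorsal striatal signal against those counts.

If we later want to call a region spared, someone must measure dopamine release there in intact rats, with and without systemic CNO. My fusion images will be captioned as showing detectable receptor.

If the cells and the fibers both agree between groups, I'll use the fusion map. If the cells differ, I'll ask for rats co-expressing the receptor and a distinguishable cell-filling reporter before deciding. If the cells agree but plain mCherry reaches further, I'll list that whole territory as potentially affected and won't assign the change in pressing to the accumbens alone.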